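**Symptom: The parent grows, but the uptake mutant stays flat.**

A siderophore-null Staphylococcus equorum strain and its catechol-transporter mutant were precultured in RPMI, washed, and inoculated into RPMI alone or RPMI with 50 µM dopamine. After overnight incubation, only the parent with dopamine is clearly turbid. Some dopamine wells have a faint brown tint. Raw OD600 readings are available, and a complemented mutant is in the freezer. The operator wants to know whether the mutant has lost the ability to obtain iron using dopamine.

A hasty report based on raw OD would count the color of oxidized dopamine as growth, and would blame the transporter before showing that the mutant is otherwise healthy. Routine controls settle both matters.

The medium needs no change. It becomes a suspect when it includes casamino acids, because that hydrolysate can carry catechol-like compounds that supply iron to the parent even when no ligand is added. These cultures were grown in plain RPMI throughout, and the parent stays flat without dopamine. Take the untreated wells at face value and proceed normally.

1. Grow at least three independent precultures each of the parent, mutant, and complemented mutant. Wash them and adjust them to the same starting density.
2. Inoculate each into RPMI alone, RPMI with 50 µM freshly prepared dopamine, and RPMI with about 20 µM FeCl₃.
3. Prepare cell-free wells for all three conditions. Incubate them on the same plate so that the dopamine blanks age alongside the cultures.
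4. Read every well at the same time point and subtract its matching blank. If cultures and blanks brown unevenly, check growth by colony counts.
5. Examine the iron wells. All strains should grow well. If the mutant still lags, investigate a defect beyond catechol uptake.
6. For each culture, subtract the corrected OD in RPMI alone from the corrected OD with dopamine.
7. Average these gains by strain and compare them, showing the variation among independent cultures.

If the gain is large in the parent, small in the mutant, and restored by complementation, conclude that dopamine-supported iron acquisition depends on the transporter. If complementation fails, check expression from the construct and consider a second mutation or an effect on neighboring genes before drawing that conclusion.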